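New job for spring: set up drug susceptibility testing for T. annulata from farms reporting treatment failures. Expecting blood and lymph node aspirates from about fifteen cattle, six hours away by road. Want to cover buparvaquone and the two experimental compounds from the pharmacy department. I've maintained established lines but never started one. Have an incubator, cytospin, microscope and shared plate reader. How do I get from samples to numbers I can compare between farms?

I'd establish a line from each animal, then compare 72-hour IC50s at early passage against a known sensitive line. Allow about two months, and practise on a local case first.

1. Collect heparinised blood and aspirates into heparinised medium with antibiotics, ideally before retreatment. Transport at about 15 to 20 °C and process that day. Take smears, EDTA blood and treatment histories too.
2. Separate blood mononuclear cells on a density gradient and wash the aspirates. Seed separately at 1 to 2 million cells/mL in RPMI with 20% FBS, glutamine and antibiotics, at 37 °C in 5% CO2.
3. Replace half the medium twice weekly, keeping adherent and floating cells. Expect outgrowth in two to four weeks, with some failures.
4. Confirm schizonts on Giemsa cytospins and species by PCR. Freeze stocks early and culture without drug.
5. Seed about 5,000 to 10,000 cells per well. Test ten threefold dilutions from 3 µM buparvaquone and 30 µM for the experimental compounds, keeping DMSO constant. Read with resazurin, using triplicates on three days.
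6. Resazurin suits buparvaquone, but other compounds can reduce parasite load while host cells keep growing. Check both experimental compounds on the reference line first, counting parasite nuclei per cell on cytospins (at least 50 cells per condition, against DMSO). If resazurin misses a fall, use counts for that compound's IC50s throughout.
7. Report each animal's IC50 as a fold change over the reference in that run, grouped by farm. With fifteen cattle, farm comparisons will be descriptive.

Have parasite cytochrome b and TaPIN1 sequenced from the EDTA blood, which gives evidence on resistance even when cultures fail.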